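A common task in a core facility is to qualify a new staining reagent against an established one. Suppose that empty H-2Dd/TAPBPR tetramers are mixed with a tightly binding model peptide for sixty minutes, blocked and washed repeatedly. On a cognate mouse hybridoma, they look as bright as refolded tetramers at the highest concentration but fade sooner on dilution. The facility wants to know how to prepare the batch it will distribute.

Such curves arise when loading is incomplete and a saturating dose conceals the shortfall. TAPBPR widens the groove, weakening peptide binding about a hundredfold, and leaves H-2Dd slowly. After sixty minutes, bound chaperone persists through any amount of washing, and the half-maximal staining concentration (EC50) is roughly two and a half times that of fully loaded material. This estimate has little support across different peptides, so each reagent needs titrating.

The decisive change is to **load overnight at 4 °C with a tenfold molar excess of peptide over monomer**. Afterwards, block for one hour at room temperature with tenfold excess biotin, and pass about 1,000 volumes of PBS through a 100 kDa spin filter. Examine the retentate by SDS-PAGE next to unloaded material. TAPBPR, at 45–50 kDa, must be absent. If it lingers, prolong loading and verify peptide binding before rewashing.

Repeat the titration with refolded and irrelevant-peptide controls. Even a chaperone-free batch may have two to three times the refolded EC50, yet should stain well at 1 µg/mL.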